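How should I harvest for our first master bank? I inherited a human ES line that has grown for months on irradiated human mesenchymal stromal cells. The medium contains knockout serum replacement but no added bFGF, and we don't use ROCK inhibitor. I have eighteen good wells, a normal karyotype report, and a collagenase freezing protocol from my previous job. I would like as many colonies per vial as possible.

Try freezing them as Accutase single cells. Your old protocol assumes that clumps must stay intact, but that depends on the culture system. In yours, single cells can return more colonies, perhaps because they are much more numerous and take up DMSO more evenly.

1. Wash with PBS and give each six-well-plate well 1 ml Accutase at 37°C. Nine minutes is an unoptimized starting point.
2. Disperse gently and dilute with 4 ml medium.
3. Strain, count, and pellet for five minutes at 200 × g.
4. Freeze one well per vial with your normal DMSO method.
5. Thaw onto new mesenchymal feeders.

Resist adding bFGF as a boost. On these feeders, more bFGF means poorer recovery.

The evidence is slim and doesn't cover long-term quality, so spend two wells comparing harvests first. Plate each thaw in triplicate and count undifferentiated, alkaline phosphatase-positive colonies around day 12. If each recovery well received a twelfth of a vial, multiply the mean by twelve. Repeat the karyotype and check pluripotency markers afterward, since single-cell handling can favor abnormal clones.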